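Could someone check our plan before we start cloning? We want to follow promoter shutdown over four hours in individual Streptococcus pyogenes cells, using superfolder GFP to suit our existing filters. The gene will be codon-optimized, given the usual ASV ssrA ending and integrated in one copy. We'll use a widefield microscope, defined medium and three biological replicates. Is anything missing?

**Best answer:** The plan assumes that a reporter made to vanish quickly will still accumulate enough to see. Turnover drains the signal all the time, including when you need it at its highest, and a customary setting from another organism may drain too much.

Your ASV tag could leave you with nothing measurable before shutdown even starts. With single-copy mNeonGreen in this species, it makes cells almost invisible by widefield. LDD, commonly regarded as non-degradable, keeps them visible and sheds about half the signal in the three hours after translation is blocked. Since the severity of the ASV effect is unexplained, I can't tell you whether superfolder GFP shares it.

Add an LDD version, built on the full S. pyogenes tag, and untagged and promoterless controls at the same site. Judge visibility first, in growing cells at 100× and about 300 ms. For each version clearly above background, measure decay hourly after 100 µg/mL spectinomycin, assuming susceptibility, with a water control. Take LDD if it is visible and fades enough within your window.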